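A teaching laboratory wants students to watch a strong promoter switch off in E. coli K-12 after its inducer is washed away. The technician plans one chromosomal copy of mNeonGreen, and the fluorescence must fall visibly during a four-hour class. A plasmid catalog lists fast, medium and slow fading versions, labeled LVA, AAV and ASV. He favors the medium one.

**1. Why is the medium choice risky?**

Degradation tags that perform well on plasmids can overwhelm a single copy's output. AAV may leave no detectable fluorescence.

**2. Which version should he try first?**

He should choose ASV. Tags affect mNeonGreen unusually strongly, so even this one gives a half-life of approximately an hour.

**3. What needs checking before class?**

Findings are inconsistent across labs. He should confirm brightness above nonfluorescent cells, time decay against a matching untagged strain after stopping translation, and rehearse the washout.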